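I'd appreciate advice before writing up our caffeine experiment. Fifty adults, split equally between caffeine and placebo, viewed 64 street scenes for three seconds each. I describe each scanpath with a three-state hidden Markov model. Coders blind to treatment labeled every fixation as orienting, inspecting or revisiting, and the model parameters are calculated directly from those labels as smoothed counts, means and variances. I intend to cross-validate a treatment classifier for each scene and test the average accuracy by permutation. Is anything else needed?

A hasty answer would mistake your models for ones that learn their states from random starting values, and send you off to refit them under ten seeds. Such models do need that, because significance can change between fits while a permutation test sees only one set. But your coders supplied the state of every fixation. Your parameters follow by arithmetic, and ten seeds would produce ten identical copies.

Calculate the models once and proceed as intended. Keep the classifier small, beginning with one principal component and adding others only through nested cross-validation. All scaling, component extraction and classifier training belong inside the training folds, with no separate scaling of the treatment arms.

For the test, reassign caffeine and placebo among the 50 participants 2,000 times, preserving the equal split, and redo the cross-validation for all scenes. Count the shuffled averages at least as high as the real average, add one, and divide by 2,001. Provided the shuffled results center near 50%, write up that p-value alongside the accuracy. If they center much higher, check for leakage first.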